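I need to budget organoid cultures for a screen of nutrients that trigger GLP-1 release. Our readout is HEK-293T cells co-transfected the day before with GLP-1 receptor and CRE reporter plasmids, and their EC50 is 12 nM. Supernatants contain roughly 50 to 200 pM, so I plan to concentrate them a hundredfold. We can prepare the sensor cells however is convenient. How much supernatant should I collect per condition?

Settle the EC50 before scaling up, because your volume depends directly on it. Freshly co-transfected cells can need over a hundred times more ligand than cells with an integrated receptor. Unequal plasmid uptake is the suspected cause, and adjusting DNA amounts does not equalize uptake.

Move receptor and reporter into Sleeping Beauty vectors with blasticidin and puromycin markers. Treat 600,000 cells for 16 hours with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. Select for about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin, and make sure untransfected cells die.

Run triplicate 24-hour curves from 1 pM to 10 µM on the pool and your current cells. The improvement is too sparsely documented to predict for this receptor.

If 50 to 200 pM in organoid medium, at your assay dilution, gives graded signals above the vehicle mean plus three standard deviations, skip concentration. Otherwise, find the smallest enrichment that passes. Collect a volume equal to sample volume per well × replicates × enrichment ÷ fractional recovery.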